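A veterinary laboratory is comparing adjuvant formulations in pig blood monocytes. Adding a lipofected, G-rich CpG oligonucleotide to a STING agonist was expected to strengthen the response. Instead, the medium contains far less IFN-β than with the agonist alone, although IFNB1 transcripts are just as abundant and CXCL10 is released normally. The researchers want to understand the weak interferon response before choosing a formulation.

Such data arise when transcripts accumulate but yield unequal amounts of protein. Synthesis equals transcript number multiplied by translation per transcript. If translation collapses for most messages while CXCL10 escapes, interferon disappears and the culture still looks productive. G-rich DNA can do this in human monocytic cells, but it must be checked in pigs.

Since poorly translated messages usually carry fewer ribosomes, sort them by sedimentation. Compare untreated cells with stimulated cells given either the oligonucleotide or an equal mass of a version whose terminal guanines are replaced by thymines. Record viability. At eight hours, add 100 µg/ml cycloheximide and run cytosolic lysates through 10–50% sucrose. Diminished polysome absorbance at 254 nm reveals a general shutdown.

Next, spike four fractions equally with foreign RNA, extract, and perform RT-qPCR. Each transcript's share in a fraction is w/Σw, where w = 2^(Ct_spike − Ct_target). A lighter IFNB1 distribution with a heavier CXCL10 distribution indicates escape. Normal profiles would redirect attention to export, protein stability or the assay.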